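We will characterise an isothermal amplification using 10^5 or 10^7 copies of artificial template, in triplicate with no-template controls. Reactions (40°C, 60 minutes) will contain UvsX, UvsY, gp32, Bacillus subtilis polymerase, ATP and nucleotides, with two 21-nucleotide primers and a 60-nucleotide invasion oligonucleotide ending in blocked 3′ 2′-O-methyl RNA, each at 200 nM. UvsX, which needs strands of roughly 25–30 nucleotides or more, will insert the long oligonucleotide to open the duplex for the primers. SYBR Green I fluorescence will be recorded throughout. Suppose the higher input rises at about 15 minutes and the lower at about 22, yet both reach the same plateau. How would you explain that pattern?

This is the expected pattern for template-dependent exponential amplification: input sets the onset time, while the reagents set the plateau.

A hundredfold difference in template is about 6.6 doublings, so a seven-minute delay implies a doubling time of roughly one minute. Both reactions then run until something they share, such as primers, invasion oligonucleotide or available dye, becomes limiting. Primers at 200 nM can support on the order of 10^12 product molecules in a typical reaction, which dwarfs either input, so the final signals match.

SYBR Green would also report primer dimers, but these would have to amplify about as quickly as the target to explain the curves. That is unlikely here. The 21-nucleotide primers are too short for UvsX to use for invasion, and the long oligonucleotide cannot be extended, while its 2′-O-methyl end is a poor template. Template-independent products would also not appear earlier when more template is added, and your no-template controls would reveal them.

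Use onset time to compare inputs, since plateau height carries little information about starting copy number.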